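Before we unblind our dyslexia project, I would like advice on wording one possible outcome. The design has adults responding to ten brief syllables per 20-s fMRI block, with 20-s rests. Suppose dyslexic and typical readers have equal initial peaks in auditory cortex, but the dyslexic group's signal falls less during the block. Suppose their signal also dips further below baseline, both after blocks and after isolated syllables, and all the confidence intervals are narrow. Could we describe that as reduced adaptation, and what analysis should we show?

Yes, that would be the reasonable reading. A smaller decline becomes suspect when the group showing it also has the shallower undershoot. In a linear model, each stimulus's undershoot subtracts from the responses that follow. Less subtraction leaves a higher plateau with nearly the same initial peak, which looks like weaker adaptation.

Your scenario runs in the opposite direction. The dyslexic readers start equally high and have the deeper undershoot, including after single syllables. Accumulation would push their plateau down and narrow the gap. It cannot have created their smaller decline, so you can carry out the standard comparison.

1. Extract auditory cortex timecourses using the same region definition and motion criteria for everyone, chosen without reference to the group difference.

2. Convert each block to percent change from its mean at −4, −2 and 0 s relative to onset. Then average the blocks within each reader.

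3. Take the mean at 4–6 s as the early response, at 12–20 s as the late response and at 26–30 s as the post-block response. Verify those windows on the curve for all readers combined.

4. Subtract late from early for each person. Compare this decline between groups, giving the estimate and its confidence interval.

5. Tabulate all three windows with their intervals as well. The early interval should show that any starting difference is too small to matter.

6. Plot the full timecourses through the rest period, alongside the isolated-syllable responses. Point out which group dips further, so that reviewers can follow the argument.

You would not need subgroups matched on the dip or additional scanning to defend the direction of this result. Avoid presenting the BOLD gap as an exact amount of neural adaptation, since the deeper undershoot works against it. If the data come out as you suppose, report that the dyslexic group most likely adapts less to repeated syllables.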